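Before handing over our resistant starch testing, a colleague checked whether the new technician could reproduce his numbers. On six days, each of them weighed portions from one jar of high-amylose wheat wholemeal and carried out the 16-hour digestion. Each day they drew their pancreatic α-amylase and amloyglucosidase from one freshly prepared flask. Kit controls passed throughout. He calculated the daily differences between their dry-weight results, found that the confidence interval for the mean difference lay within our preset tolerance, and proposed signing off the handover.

His analysis answers the question asked.

Wheat wholemeal results need extra care when they come from different lots of pancreatic α-amylase. One lot can give double the value of another, with little sign of it in kit controls or purified starch. Care is also needed when claiming a fold difference between flours, because their unequal responses can make the ratio specific to a lot even within one run.

Here, both analysts took enzyme from the same flask and flour from the same jar. Every daily pair therefore shared its lot and its material, and no ratio between flours is being claimed. Whatever that enzyme does to that wholemeal, it does for both people. Testing a second lot would add nothing needed for this decision.

The ordinary paired comparison is appropriate. Subtract his result from the technician's for each day, and calculate the mean difference ± t × s/√6, where s is the standard deviation of the differences and t has five degrees of freedom. That interval falls within the agreed tolerance, so the handover can go ahead.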